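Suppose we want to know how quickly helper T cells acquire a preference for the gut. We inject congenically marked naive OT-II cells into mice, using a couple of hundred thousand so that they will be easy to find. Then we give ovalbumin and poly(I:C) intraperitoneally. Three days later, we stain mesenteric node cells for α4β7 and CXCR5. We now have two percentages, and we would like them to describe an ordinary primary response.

Part of that α4β7 percentage comes from the number of cells you injected. You might predict that crowded precursors compete for dendritic cells, divide less and express less integrin. In fact, transferring 50,000 to 200,000 cells gives a higher α4β7+ fraction on day 3 than transferring 5,000. The gap closes by day 5, while CXCR5+ frequency and relative egress show no detectable dependence on dose.

So how do you choose a number? First, give separate groups 5,000, 50,000 and 200,000 cells, immunize them identically, and harvest on both days 3 and 5. The early harvest is essential, because on day 5 every dose will look acceptable.

Second, make the early comparison in the nodes. After the smallest transfer, day 3 blood holds too few donor cells to phenotype.

Third, for each marker and day, subtract the low-dose percentage from the high-dose percentage and attach a confidence interval. Expect a positive α4β7 difference that shrinks toward zero.

Fourth, before blaming a difference on cells leaving the node, weigh the terminal blood. For each subset, divide donor cells per gram of blood by donor cells in the nodes. Similar ratios across doses argue against altered exit, although survival and tissue entry also affect them. Remember that CXCR5+PD-1+ cells can travel in lymph without being detectable in blood.

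Finally, take the smallest dose that supplies enough events. If you need a large transfer to see early circulating cells, keep a low-dose node control and report the early phenotype as dose-dependent.

Our knowledge here covers one receptor and one regimen, and the mechanism is unknown. Steady CXCR5 frequencies also do not guarantee unchanged germinal centers later. Titrate again whenever you change receptor, antigen dose, adjuvant or route.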